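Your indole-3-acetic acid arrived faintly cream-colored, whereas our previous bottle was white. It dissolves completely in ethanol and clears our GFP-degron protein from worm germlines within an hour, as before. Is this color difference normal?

Yes, a faint cream color is normal. Indole-3-acetic acid ranges from white to off-white or light tan between lots, usually because of trace oxidation products. Complete dissolution and clearance of your degron protein within an hour show that this bottle is working, so use it at your usual concentration.

Keep the powder tightly closed, dry and dark at the temperature on the label, and store ethanol stocks and plates cold and protected from light. Replace a stock if it darkens noticeably or depletion slows.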